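At a glance, protein measurements suggest that chromosomes lacking the compacting complex condensin have lost much of their histone packaging. In fact, when mutant and normal cells are processed together, fewer mutant chromosomes get through isolation, probably because they break more easily.

Similarly, a population looks less genetically diverse when analysts keep only DNA positions read in almost every individual. Variable positions fail most often, so the filter strips out the variation being counted. In each case, a preparatory step decides which evidence survives.

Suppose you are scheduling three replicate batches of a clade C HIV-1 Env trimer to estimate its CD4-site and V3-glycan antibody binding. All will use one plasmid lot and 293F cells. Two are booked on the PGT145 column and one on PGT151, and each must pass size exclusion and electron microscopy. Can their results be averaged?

These batches face different filters, so they may sample different populations. Uncaptured trimers correspond to the missing chromosomes and rejected positions. An average would reflect the column bookings, with bias mistaken for batch noise. Matching amounts helps with chromosomes, but cannot restore missing kinds of trimer.

Columns can shift distant epitopes even in wholly native-like preparations, probably by selecting glycan variants. Provisionally expect lower CD4-site and V3-glycan binding after PGT145, although this rests on one genotype.

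1. Split the first harvest across PGT145, PGT151 and a less selective 2G12 reference.
2. Apply identical size exclusion.
3. Measure every major epitope cluster by surface plasmon resonance at matched capture, treating none as a constant standard.
4. Use the column that preserves your required epitopes for all replicates, and average only within that method.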